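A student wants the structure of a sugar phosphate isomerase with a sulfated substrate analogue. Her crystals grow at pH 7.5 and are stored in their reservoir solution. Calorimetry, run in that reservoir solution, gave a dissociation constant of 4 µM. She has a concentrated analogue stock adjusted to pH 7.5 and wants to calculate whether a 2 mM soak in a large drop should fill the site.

At equilibrium, Kd = [E][L]/[EL], so the occupied fraction is [L]/([L] + Kd). With ligand in excess, this gives 2000/2004, or over 99%.

That calculation can mislead when a charged analogue's affinity is measured at one pH and the crystal is soaked at another. Here Kd was measured in the soaking solution itself, so it applies directly and no pH change is needed.

She should soak at 2 mM in reservoir solution, include the analogue in the cryoprotectant, and inspect an omit map, since lattice contacts can still reduce occupancy.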